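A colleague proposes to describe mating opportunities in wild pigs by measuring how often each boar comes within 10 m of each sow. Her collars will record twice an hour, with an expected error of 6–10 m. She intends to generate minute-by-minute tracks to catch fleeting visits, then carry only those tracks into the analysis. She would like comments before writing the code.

A boar attending a sow may travel with her much as a group-mate does, and that deserves attention. With this schedule, error and cutoff, interpolation reduces direct rates between some group-mates in one or more pig populations. There, decreases are roughly as common as increases, despite a longer list of contacting pairs. Her plan could therefore reveal passing boars while reducing an attending boar's score, and she would have no way to notice.

The tracks are worth making, but she should retain a rate from the original fixes for every boar and sow. She should then count half-hours with at least one close predicted minute and set the two rates side by side, noting pairs that appear, disappear, rise or fall.

If there are declines, she should recount a few affected pairs that meet often, giving both methods the same fixes, timestamps, distance rule, time allowance and daily divisor. If almost every original contact survives within its window, the consistently scored track rates will do. Otherwise, she should describe those pairs' mating opportunities with both figures.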